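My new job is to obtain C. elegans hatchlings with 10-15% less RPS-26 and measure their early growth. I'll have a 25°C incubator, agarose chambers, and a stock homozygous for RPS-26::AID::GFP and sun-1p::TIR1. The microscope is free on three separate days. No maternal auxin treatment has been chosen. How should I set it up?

I'll be treating one generation to change the next, and that can fail at any practical dose if the degradation machinery is expressed in an unsuitable pattern. It happens with gld-1p, which leaves hatchling RPS-26 unchanged even at 1 mM auxin, though the reason is unknown.

That trouble depends on the driver, however, and mine is sun-1p, active in the germline and early embryo. It works for this very protein at this temperature. I can simply take the stock and set the dose as usual.

I'll move L4 mothers to 250 µM for 24 hours, keeping some untreated. I expect about 12% less fluorescence per area at hatching, and will titrate around that dose if necessary. Then I'll fit growth at 2.5-6 hours in auxin-free chambers, before recovery during L1 hides the slowdown.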